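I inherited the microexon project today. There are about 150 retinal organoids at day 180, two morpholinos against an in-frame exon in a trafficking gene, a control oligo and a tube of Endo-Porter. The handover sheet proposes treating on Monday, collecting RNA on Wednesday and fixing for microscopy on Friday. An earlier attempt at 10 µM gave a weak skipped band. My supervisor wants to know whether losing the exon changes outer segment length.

The calendar is the main thing to fix. A five-day experiment assumes the effect comes quickly and fades, as it does in monolayers. These organoids may do the opposite, with one low dose yielding around a third skipped after a month, and weekly top-ups more than half. Stopping on Friday could give me a false negative for both splicing and morphology. My guess is that a durable oligo seeps in gradually and stays because the cells don't divide, although that hasn't been demonstrated.

I'll spend a few organoids on a quick titration to choose between the acceptor and donor oligos. If they only differ at harsh concentrations, I'll take the ranking and leave those concentrations behind. The working level comes from lactate dehydrogenase release. I expect to settle near 10 µM, weak band or not, since 25 µM and above is likely to do harm.

The main run needs four groups: target once, target weekly, control once and control weekly. Repeats fall on days 187, 194 and 201. I'll collect RNA on those days before dosing, and again on day 208. Every feed goes in the log, as it washes out free oligo.

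For each sample I'll compute 100 × skipped / (skipped + full-length) and compare with controls collected that day, because maturation alters inclusion by itself. Exon-specific qPCR should fall by a similar percentage, provided baseline inclusion is almost complete and total transcript doesn't move.

I'm leaning on a slim body of evidence, so I'll reserve organoids for day 222. If day 208 tops the series, the peak is still unknown. If skipping is too low, the reserves get further doses at the same strength.

Microscopy moves to day 208 at the earliest. I also need total mRNA, a western blot and a knockdown of every isoform. Otherwise, shorter outer segments might simply reflect having less protein.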